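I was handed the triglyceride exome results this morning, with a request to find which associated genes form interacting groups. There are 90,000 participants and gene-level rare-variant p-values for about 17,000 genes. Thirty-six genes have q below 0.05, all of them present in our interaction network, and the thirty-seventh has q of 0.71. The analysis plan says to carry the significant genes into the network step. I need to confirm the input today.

I'll be running HotNet2, which mostly returns connected members of the list it is given. Would the planned cutoff leave good candidates cold?

That happens when a weak study produces a handful of hits and strands causal genes in a modest tail. In that position I would admit network genes up to q < 0.5, and take the top 20 if that left me short.

Here, though, q jumps from below 0.05 straight to 0.71. Relaxing the threshold to 0.5 selects exactly the same 36 genes, and 36 is comfortably enough for the program to run. There is no band of near misses to recover. Rounding up to 50 would mainly add noise.

So the plan stands. I'll give the 36 significant genes heat equal to −log p, set the remainder to zero, and run it. My summary will show the subnetworks at each of the four δ thresholds and flag the genes that stay throughout. Any strong hit without partners gets its own line, since dropping out of a network analysis does not weaken its association.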